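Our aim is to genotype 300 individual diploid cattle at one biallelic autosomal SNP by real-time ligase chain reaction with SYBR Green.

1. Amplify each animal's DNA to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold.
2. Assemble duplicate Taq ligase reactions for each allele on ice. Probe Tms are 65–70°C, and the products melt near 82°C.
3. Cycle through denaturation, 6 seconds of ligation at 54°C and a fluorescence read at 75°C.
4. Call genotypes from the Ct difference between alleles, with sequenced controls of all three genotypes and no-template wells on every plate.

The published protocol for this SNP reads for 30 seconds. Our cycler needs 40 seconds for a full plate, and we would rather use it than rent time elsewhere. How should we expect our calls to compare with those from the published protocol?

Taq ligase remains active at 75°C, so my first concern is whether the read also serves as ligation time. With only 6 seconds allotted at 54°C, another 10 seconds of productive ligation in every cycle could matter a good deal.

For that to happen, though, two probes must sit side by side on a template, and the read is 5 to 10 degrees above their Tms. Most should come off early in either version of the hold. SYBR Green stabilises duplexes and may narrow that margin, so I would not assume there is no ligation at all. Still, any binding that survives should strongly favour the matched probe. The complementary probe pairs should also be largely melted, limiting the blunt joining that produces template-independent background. Yet the hold is several times longer than the ligation step, and anything wrongly joined there is amplified afterwards, so even slow joining could add appreciable background.

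Suppose it does, and the absent allele comes up a few cycles sooner. Who would be misled? Someone measuring a very rare allele in a DNA pool could lose the signal altogether. You are testing one animal at a time, and each carries zero, one or two copies. After PCR to plateau, any allele it carries supplies ample matched template and should cross threshold far ahead of background. The Ct difference should remain large in one direction for one homozygote, large in the other for the second, and small for heterozygotes. The sequenced controls and no-template wells already on each plate will show those positions and the background under your own timing.

I would run the 40-second read on your own cycler without changing the outline. The homozygote clusters may move slightly inward, but I expect essentially the same calls as with the published protocol.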